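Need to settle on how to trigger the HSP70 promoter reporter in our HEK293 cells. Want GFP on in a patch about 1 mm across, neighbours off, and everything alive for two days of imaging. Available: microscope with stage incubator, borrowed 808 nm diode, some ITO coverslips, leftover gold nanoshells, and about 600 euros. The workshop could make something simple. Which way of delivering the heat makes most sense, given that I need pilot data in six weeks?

I'd use the 808 nm diode to heat an absorber on the underside of a glass-bottomed dish. A matt black paint dot, 0.5 to 1 mm across, costs almost nothing, fixes the patch position and never touches the cells. It does block an inverted objective, so use a dot of black tape you can peel off after heating, and mark its position.

Have the workshop make a rigid, enclosed laser mount, and spend the money on a lens, goggles and a fine thermocouple. With the stage at 37 °C, start around 10 mW and work up, aiming for 42 to 43 °C for 20 to 30 minutes. Keep the thermocouple out of direct light, and treat its reading as approximate.

In week one, heat a whole dish at 42 to 43 °C to confirm the reporter works, expecting GFP within roughly 6 to 24 hours. Then run a power series, scoring patch width and survival. If the patch spreads, shrink the dot or lower the power. Coat with poly-D-lysine, because HEK293 cells detach easily.

ITO is better if you need to image during heating or must return the laser, but it needs a patterned constriction to localise the heat. Nanoshells immobilised under the glass let you choose any spot, though coating evenly takes time.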